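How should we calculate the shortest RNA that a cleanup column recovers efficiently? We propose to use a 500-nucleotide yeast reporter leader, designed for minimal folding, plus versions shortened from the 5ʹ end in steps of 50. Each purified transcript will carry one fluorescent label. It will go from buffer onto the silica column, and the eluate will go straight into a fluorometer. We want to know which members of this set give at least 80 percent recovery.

Begin with what produces the signal. Within the fluorometer's linear range, a transcript at concentration c gives a blank-subtracted reading F = b × c, where b is its brightness in the measurement buffer. The amount in a volume V is therefore F × V/b.

Had the signal been protein made from these leaders, it would also contain a translation factor. In budding yeast reporters, that factor falls about eightfold or about twofold between 50 and 500 unstructured nucleotides, depending on design. This is why a translation series needs known repressive cytosine-rich motifs excluded, a constant cap end and an independent leader of matching length.

Here the RNA passes from buffer to column to fluorometer and is never translated. Neither repression by motifs nor ribosome recruitment beside a cap has any place in the equation. The ordinary design, with folding minimized, is appropriate.

Recovery is the amount eluted divided by the amount loaded. Each transcript is compared with itself in the same buffer, so its brightness cancels:

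Recovery = [F(eluate) × V(eluate)]/[F(input) × V(input)].

The procedure follows from that ratio.

1. Prepare the same mass of each transcript, below the column's capacity, so that overloading does not limit recovery.

2. Reserve an input aliquot and record the volume of RNA solution taken for cleanup, before adding binding buffer.

3. Bind, wash and elute on replicate columns under identical conditions, and record each eluate volume.

4. Dilute inputs and eluates into the same measurement buffer. Read them, subtract the blank and multiply by their dilution factors.

5. Calculate recovery for every column, and plot the mean and spread against length.

Make the truncations as proposed, and take as the cutoff for this set the shortest length at and above which recovery reaches 0.80.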